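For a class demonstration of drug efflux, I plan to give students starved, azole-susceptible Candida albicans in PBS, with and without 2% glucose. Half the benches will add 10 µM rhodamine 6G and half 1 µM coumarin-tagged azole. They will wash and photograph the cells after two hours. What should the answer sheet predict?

The exercise asks one set of conditions to serve two unrelated probes. Pumps can only reveal themselves if a probe would otherwise accumulate, and what permits accumulation varies between molecules.

Expect rhodamine to label this strain in both tubes, and the azole to label neither. Students could wrongly decide that the cells expel the azole completely. In fact, it fails to label them visibly in buffer even when the pumps lack fuel, probably because it needs growing cells.

Give the azole benches susceptible and high-efflux cultures, diluted 1:50 into YPAD and shaken for two hours at 30 °C. After two further hours with 1 µM probe and a PBS wash, only the susceptible cells should glow. Have everyone wash on time, as this probe is a real antifungal and longer exposure can drive extra uptake, probably through damaged membranes.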